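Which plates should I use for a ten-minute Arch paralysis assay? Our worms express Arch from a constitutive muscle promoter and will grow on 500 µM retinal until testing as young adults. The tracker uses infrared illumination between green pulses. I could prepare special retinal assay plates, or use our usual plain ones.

**Best answer:** Unintended activation by the tracking light is a common concern, but infrared won't drive Arch.

Taking away a cofactor before a test can matter when its protein has yet to be made, because the reserve may fade during the wait. That is probably why feeding retinal only before heat-shock induction gives essentially no paralysis: free retinal seems to last about 6 hours, and Arch needs about 12.

That failure requires the protein to arrive after feeding ends. Your promoter has been making Arch throughout growth, with retinal available all along, so it is already loaded when you pick the worms. Bound retinal lasts far longer than ten minutes. Use your usual plain plates and run the assay.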